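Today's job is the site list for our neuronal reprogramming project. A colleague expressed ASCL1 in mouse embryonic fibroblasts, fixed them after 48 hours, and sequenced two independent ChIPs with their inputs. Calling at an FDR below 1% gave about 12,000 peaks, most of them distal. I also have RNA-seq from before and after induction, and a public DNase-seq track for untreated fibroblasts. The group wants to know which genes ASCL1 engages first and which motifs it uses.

A long list of distal peaks makes me ask whether significance is enough. When a factor depends on open chromatin, a quarter or more of its calls can fall outside accessible regions even at this FDR, and such calls tend to fail ChIP-qPCR. In that case I would keep only peaks whose strongest 250 bp overlapped a DNase-sensitive region, to avoid reporting false enhancers.

ASCL1, though, is a pioneer factor. It binds nucleosomal DNA in fibroblasts and then opens it, and my DNase track describes cells that had not yet received it. A peak in a region that was closed is exactly what I should expect. Removing those peaks would discard the events this project is about, so the ordinary analysis is the right one.

1. I will remove blacklisted regions and obvious pileups in the input, as I would for any ChIP.

2. I will compare the replicates and keep the reproducible peaks, whatever their accessibility.

3. I will take about 250 bp around each summit, so that flanking sequence does not dilute the motif search.

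4. I will label peaks centered within about 500 bp of a transcription start site as promoter sites, and the others as distal.

5. I will search the two groups separately against GC-matched backgrounds, since the preferred E-box variant could differ between them.

6. I will link sites to nearby genes and use the expression changes to rank candidate targets, remembering that proximity alone does not prove regulation.

7. I will ask for routine qPCR on a random selection of sites in two fresh ChIPs. Dividing each input-normalized signal by the mean of two negative control regions gives the enrichment, and twofold or more will count as bound.

The DNase track can supply a column saying whether each site was open beforehand. It will not decide which sites stay.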